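A corner on a piece of chick retina can spoil a whole recording. It tends to launch a wave of depolarisation, probably through slight injury, that suppresses responses to light across the tissue. Mouse retina usually tolerates the same cut. So a borrowed routine can provoke sensitive cells into looking incapable.

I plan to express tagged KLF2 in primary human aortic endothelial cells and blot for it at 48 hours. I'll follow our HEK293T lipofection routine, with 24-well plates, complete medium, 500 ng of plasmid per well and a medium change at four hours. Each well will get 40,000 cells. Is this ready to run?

I too am borrowing a routine from more tolerant cells, and the plasmid is my corner. In primary endothelium, cytosolic DNA probably triggers innate sensing, which acts through TBK1 and IKKε to suppress the transgene. My band is likely to be weak, and I might decide that KLF2 is unstable. A corner can be rounded off, whereas I can't omit the DNA, so I need to block the reaction to it.

The plan needs changing. I'll drop to 100 ng per well, which is 2.5 µg per million cells, and add the TBK1/IKKε inhibitor MRT67307 at 5 µM just before the complexes. That should give four to five times the protein of an inhibitor-free well, with no need to leave complete medium. The four-hour change must contain fresh inhibitor. At 24 hours I'll wash into drug-free medium, and lyse the next day.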